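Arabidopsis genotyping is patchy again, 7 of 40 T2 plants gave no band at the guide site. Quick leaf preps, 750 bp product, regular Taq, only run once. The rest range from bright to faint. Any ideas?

Most likely those seven are just failed PCRs. Bright to faint bands across the rest suggest variable preps, and crude leaf extracts carry enough inhibitors to tip some reactions over the edge.

Rerun the seven at both their original concentration and a 1:10 dilution, using 1 µl in a 20 µl reaction, 35 cycles and a one-minute extension. Include a bright sample, wild type and water. Alongside, test the same extracts with a reliable primer pair for another locus, ideally giving a similar product size.

If dilution rescues the band, it was inhibitors. If both loci fail, make fresh preps from a young leaf piece just 2 to 3 mm across, since too much tissue is the usual mistake. An Edwards prep with isopropanol precipitation and a 70% ethanol wash is a good fallback, and worth adopting routinely if this keeps happening.

If the control locus amplifies but the guide site repeatedly doesn't, you may have a deletion removing a primer site or a large insertion. Both alleles would have to be affected, which is possible in T2, so check whether the blanks share a T1 parent. Try primers about 1 kb farther out on each side with a longer extension, and sequence the product. Keep those seven plants until you know, as they could be useful nulls.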